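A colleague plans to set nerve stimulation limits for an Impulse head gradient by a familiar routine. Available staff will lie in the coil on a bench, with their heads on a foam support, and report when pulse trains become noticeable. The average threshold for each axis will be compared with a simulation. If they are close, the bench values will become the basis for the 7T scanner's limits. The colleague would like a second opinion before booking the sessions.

The routine gives a rough guide for y and z, which mostly affect the shoulders, chest and hands. It fails for x, which affects the face. With the Impulse in the scanner, that threshold is far beneath both estimates, and about two fifths beneath the bench one at a 300 µs rise time.

Unimaged head placement or older volunteers might inflate bench readings, but so might chance differences between groups. Correcting position and age is therefore not a proven repair.

The x sessions should move to the scanner, with volunteers whose ages reflect future participants. Each should lie as deep as the real RF coil permits, with a localizer showing where the glabella sits relative to isocenter. Coarse 20 mT/m steps followed by fine 2 mT/m steps will locate first sensation at several rise times. A logistic fit should include age, axial offset and everyone who felt nothing.

I recommend taking the x limit from that fit, below the median, and moving heads 2 cm footward for about 40 mT/m more whenever the limit holds a sequence back.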